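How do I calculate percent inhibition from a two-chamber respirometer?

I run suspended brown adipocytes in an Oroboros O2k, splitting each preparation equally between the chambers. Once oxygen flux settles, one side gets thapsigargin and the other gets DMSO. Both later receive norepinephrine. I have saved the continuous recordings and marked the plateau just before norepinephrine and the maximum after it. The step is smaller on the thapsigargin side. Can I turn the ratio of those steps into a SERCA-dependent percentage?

Best answer: You need a third mark first, on the settled stretch before thapsigargin or DMSO went in. Thapsigargin can lift resting oxygen flux while leaving the stimulated maximum where it was. Your step would then be shorter by that entire lift, although the stimulated cells respire as fast as ever.

Call the new mark B, your existing plateau D, and the maximum P. For each chamber, export D − B, P − D and P − B. Average across preparations and calculate:

Sensitive fraction = 1 − (P − B)thapsigargin / (P − B)DMSO.

If only P − D is reduced, the higher starting level explains your smaller step, and you have not shown SERCA dependence. If P − B is reduced too, dependence is plausible, provided the drug has not damaged the cells.

Matching maxima could also reflect a respiratory ceiling or compensation. Titrate FCCP in a parallel sample to check for spare capacity, and seek independent evidence from calcium chelation or SERCA2 knockdown.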